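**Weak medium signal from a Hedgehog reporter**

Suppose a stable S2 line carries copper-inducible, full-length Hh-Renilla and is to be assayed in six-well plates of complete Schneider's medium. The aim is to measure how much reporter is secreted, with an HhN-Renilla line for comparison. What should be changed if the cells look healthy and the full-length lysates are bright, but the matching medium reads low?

**Cause:** Hedgehog consumes cholesterol when it cleaves itself, and unsupplemented S2 cultures cannot supply enough for an overexpressed fusion. Uncleaved precursor glows in the lysate, but only the processed form is detectable outside the cells. A bright lysate therefore says little about how much mature protein is available.

**Remedy:** Supply cholesterol, which raises cleavage and secretion of the full-length fusion without raising HhN secretion.

1. Add Gibco 250× cholesterol concentrate to complete Schneider's medium at 4 µL per mL, giving 1×.
2. Grow both lines in it for five days. This lead-in has no established advantage over starting at induction.
3. Induce both for 36 hours in fresh medium with 1× cholesterol and 100 µM copper sulfate.
4. Read medium and lysate, and calculate R = medium activity/lysate activity.
5. Blot the full-length lysate. Find the processed band near 56 kDa, beneath the precursor, and calculate f = processed/(processed + precursor).

If precursor is essentially absent, report R. If it persists, report R/f as release relative to mature protein, taking the two forms to be equally luminescent.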